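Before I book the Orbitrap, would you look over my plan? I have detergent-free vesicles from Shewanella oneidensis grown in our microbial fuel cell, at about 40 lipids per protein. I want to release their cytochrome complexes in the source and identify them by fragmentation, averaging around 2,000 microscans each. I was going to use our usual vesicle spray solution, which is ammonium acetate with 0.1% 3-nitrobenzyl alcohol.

A quick run could undercount your complexes, because crowded native vesicles may aggregate and stop spraying before identification is complete. Your additive suits synthetic liposomes carrying roughly twenty times more lipid per protein. Replace it with 5% (v/v) plain glycerol in 500 mM ammonium acetate, at about 300 μg/mL protein. With so little lipid to shed, glycerol's gentler supercharging should release complexes while it stabilizes the membranes. Evidence for that amount is slim, so test with and without glycerol at fixed settings, checking for more resolved complexes and uninterrupted signal.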